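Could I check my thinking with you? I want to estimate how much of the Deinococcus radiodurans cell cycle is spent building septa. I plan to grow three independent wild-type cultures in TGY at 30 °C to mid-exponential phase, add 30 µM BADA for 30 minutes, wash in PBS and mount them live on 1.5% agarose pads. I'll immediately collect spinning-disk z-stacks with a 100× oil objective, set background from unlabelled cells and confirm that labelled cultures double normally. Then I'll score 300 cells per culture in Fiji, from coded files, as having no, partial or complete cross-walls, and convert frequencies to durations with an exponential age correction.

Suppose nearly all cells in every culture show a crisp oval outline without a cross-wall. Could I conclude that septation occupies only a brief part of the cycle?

Converting frequencies into durations assumes that every septum present can be seen. Deinococcus radiodurans normally grows as pairs and tetrads, with new septa advancing while older shared walls still join the daughters. An exponential culture with almost no internal walls would therefore be surprising, even if septum construction were fast.

Several explanations are weak. BADA could disturb wall synthesis, but normal doubling argues against serious toxicity. PBS and an agarose pad withdraw nutrients, yet immediate imaging leaves little time for nearly every cell to finish dividing and separate. Unfavourable orientation could hide some septa, but z-stacks at this magnification should reveal many in cells roughly two micrometres across. Unlabelled cells account for autofluorescence, although they cannot show whether the probe marks every part of the wall.

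That last gap matters because BADA is a D-amino acid carrying a comparatively bulky, hydrophobic fluorophore. The dye affects where the molecule can travel and which enzymes accept it. This organism has an elaborate layered envelope, and its septa extend inward, away from the medium. The probe could label peripheral peptidoglycan while reaching septa poorly. Septal enzymes might also incorporate it inefficiently, or trim it away during washing while the cells remain alive. Any of these would produce a crisp outline around an invisible cross-wall, reproducibly in all three cultures. Bright peripheral staining thus offers no assurance about septal staining, and the age correction would simply turn missed septa into a falsely short duration.

The result should not be read as evidence of brief septation, since undetected septa are considerably more likely, although the exact cause is uncertain. The one addition needed is a membrane-permeant counterstain such as Nile Red, imaged in the same cells in a separate channel. Membrane partitions without BADA signal would expose the labelling failure, and septation should then be scored from the membrane images. A short septation phase would become credible only if that channel also showed very few growing septa.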